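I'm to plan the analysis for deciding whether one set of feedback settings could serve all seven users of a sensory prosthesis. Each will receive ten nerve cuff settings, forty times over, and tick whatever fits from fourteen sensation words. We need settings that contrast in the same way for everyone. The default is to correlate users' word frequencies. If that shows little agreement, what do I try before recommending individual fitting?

The default treats each response column as equivalent across people, yet nothing makes them use the columns equivalently. When each observer has a private code, matching the codes entry by entry can miss a structure that all of them share.

Our code is the choice of sensation words. Settings three and four might be "tap" and "buzz" to one user, and "pulse" and "prickle" to the next. Both would have a useful contrast, but I'd score them as disagreeing and might commit us to needless custom fitting. Could I remove each word's baseline? No, because the first user's change would still sit under "buzz" and the second's under "prickle".

I need distances between settings, calculated inside each user's vocabulary, and only then correlated across users. I'll drop unfelt trials, run a centered, unstandardized principal component analysis per user, and keep 95% of the variance. That gives me scores for 45 Euclidean distances each, to compare by Pearson's r. If those agree well, I'll divide each user's matrix by its maximum, average the matrices, and shortlist settings that lie far apart.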